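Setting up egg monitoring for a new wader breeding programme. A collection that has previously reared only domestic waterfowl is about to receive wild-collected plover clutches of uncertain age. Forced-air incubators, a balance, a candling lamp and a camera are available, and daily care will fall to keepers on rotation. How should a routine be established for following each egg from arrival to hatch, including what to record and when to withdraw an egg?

Give each egg a pencilled number and record card, and have every keeper follow one protocol. Start around 37.5 °C and 50% humidity, with automatic turning.

- On arrival, record clutch, dimensions, damage and mass to 0.01 g, then candle to estimate age.
- Daily, log temperature, humidity, turning and initials.
- Every three days, weigh, candle briefly and photograph from both ends, noting vessels, movement and air cell. A sharp air cell border suggests life, while blurring suggests death or infertility, except early on. Check this cue against eggs that hatch, as it's unproven in plovers. Adjust humidity towards 15% mass loss over full incubation.
- At internal pip or first cracking, stop turning and raise humidity to 70%. Hatching can take several days.

Withdraw leaking or smelly eggs immediately. Otherwise, require two keepers, one experienced, to confirm no development over a week. Plover shells hide far more than duck shells, so missing vessels don't mean death. Keep unreadable eggs five days beyond their latest plausible hatch date.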